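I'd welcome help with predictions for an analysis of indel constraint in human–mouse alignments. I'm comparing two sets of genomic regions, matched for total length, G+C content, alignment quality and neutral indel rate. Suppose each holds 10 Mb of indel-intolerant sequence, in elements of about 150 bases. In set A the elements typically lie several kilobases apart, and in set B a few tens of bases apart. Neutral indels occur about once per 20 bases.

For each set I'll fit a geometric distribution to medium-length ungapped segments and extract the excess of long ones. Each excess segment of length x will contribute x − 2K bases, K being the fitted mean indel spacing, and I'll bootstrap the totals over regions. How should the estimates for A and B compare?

Let's draw one element in A. Its ungapped segment extends about 20 bases on each side before meeting an indel, so we see 190, subtract 40 and recover 150. Neutral segments that long are very rare, so we detect it easily.

In B, we might worry that neighbours share flanks and that we subtract bases that aren't there. Losing the full 40 per element would cost about 27%. But we subtract per segment, and a spacer without an indel merges two elements, saving one subtraction and adding its own neutral bases.

Let's put both effects on a 30-base spacer. It escapes indels with probability exp(−1.5), about 0.22, and we then overcount by 30. In the other 78% of cases it breaks, leaving flanks totalling about 23 bases against the 40 we subtract, so we undercount by 17. The balance is roughly +7 against −13, a loss of about 7 bases per element.

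For a spacer of length g, that net loss is g × exp(−g/K). It peaks at g = K, at about 7.4 bases, so even the worst spacing costs only 5% of a 150-base element.

Could the spacers distort our fitted K? They add mostly short segments, which could lower it slightly, but a two-base error moves the total by under 3% and offsets the loss.

So we should expect similar estimates, about 10 Mb for A and roughly 9.5 Mb for B. The bootstrap may resolve that small difference, but clustering will not cause a substantial underestimate.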